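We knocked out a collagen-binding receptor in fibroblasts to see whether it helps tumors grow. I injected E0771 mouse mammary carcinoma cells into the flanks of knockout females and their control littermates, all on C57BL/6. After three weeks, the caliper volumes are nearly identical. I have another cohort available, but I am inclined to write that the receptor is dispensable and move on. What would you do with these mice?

I would use them to compare genotypes in both the fourth mammary fat pad and the flank. So far, you can say only that you detected no flank effect at this dose and time. A stromal gene can influence fat pad growth with no visible subcutaneous effect, while strain differences can behave the opposite way. Support for this is limited to one human breast line, so E0771 needs a direct test.

1. Pilot fat pad growth, and use the variance at both sites to size the groups.
2. Randomize each genotype between sites, matching age, sex, dose and cell preparation. Avoid Matrigel if the cells engraft without it.
3. Track volume as length × width²/2, and choose a comparison day before tumors ulcerate.
4. Fit log volume to genotype, site, time and their interactions, including a random effect for mouse.
5. Test genotype by site, and give knockout-to-control ratios with confidence intervals for each location.

If both intervals exclude a meaningful change, report that the receptor has little effect on size under those conditions.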